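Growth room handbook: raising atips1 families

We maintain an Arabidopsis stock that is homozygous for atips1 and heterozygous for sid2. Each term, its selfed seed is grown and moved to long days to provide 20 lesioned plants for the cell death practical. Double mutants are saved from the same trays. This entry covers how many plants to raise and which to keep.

1. Induce known heterozygotes beside age-matched atips1 controls first. Normally recessive sid2 suppresses these lesions in one copy, but evidence covers only one allele combination.
2. If only the controls develop lesions, expect one lesioned plant in four. Assuming recessiveness would triple your forecast.
3. Raise about 120 plants, sowing extra for failed germination, because 80 would supply 20 only on average.
4. Genotype clean plants before saving seed, because two thirds are heterozygous and will not breed true.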